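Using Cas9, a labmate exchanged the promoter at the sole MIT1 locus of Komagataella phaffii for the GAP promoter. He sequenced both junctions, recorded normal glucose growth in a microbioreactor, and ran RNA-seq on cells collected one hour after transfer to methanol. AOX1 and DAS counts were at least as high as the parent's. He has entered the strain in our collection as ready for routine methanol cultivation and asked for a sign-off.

Hold the sign-off. Editing in place still leaves one GAP-driven copy as the only source of Mit1, which should mean reduced target expression, slow methanol growth and late formaldehyde clearance. Cells with ready-made activator can lead at one hour, only to be overtaken as the parent induces its own MIT1. Glucose growth does not test this function.

Extend the RNA sampling to zero, one, two, three and four hours. For this, qPCR of MIT1, AOX1, DAS and FLD1 will do, with ACT1 as the reference and one glucose-grown control as the calibrator throughout. Include the parent, a native-promoter complement of the deletion, and derivatives with two or three confirmed GAP-driven copies, so that each dose is compared with induced native expression.

Next, rerun the microbioreactor on methanol for several days, reserving wells for formaldehyde assays. Deposit the lowest-copy strain that grows and clears formaldehyde like the controls. Two copies may suffice, though too few strains have been characterized to skip checking. Note in the entry that work requiring a normal response to methanol concentration needs the native promoter.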